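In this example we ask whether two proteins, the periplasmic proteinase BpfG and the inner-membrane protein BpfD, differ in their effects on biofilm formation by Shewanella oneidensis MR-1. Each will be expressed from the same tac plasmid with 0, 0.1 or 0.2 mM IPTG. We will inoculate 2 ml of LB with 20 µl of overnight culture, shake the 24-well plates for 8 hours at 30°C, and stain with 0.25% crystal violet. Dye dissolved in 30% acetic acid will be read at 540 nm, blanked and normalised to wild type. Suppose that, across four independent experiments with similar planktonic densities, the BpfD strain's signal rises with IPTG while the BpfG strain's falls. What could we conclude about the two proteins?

Your final number comes from cells that grow, attach, survive rinsing and bind crystal violet, which is then released into acetic acid. It therefore measures retained, stainable material, including both cells and matrix. Similar planktonic densities make a gross growth difference an unlikely explanation, and dividing by a common wild-type value cannot reverse a trend.

At the first step, plasmid carriage, IPTG or the burden of overproduction could alter attachment whatever protein is made. However, both strains share the vector and inducer doses, and each has its own uninduced baseline. A common effect would push both the same way, so it cannot by itself produce opposite responses. Stress peculiar to a periplasmic or membrane protein remains possible, but that would still be a difference between the proteins, and the similar growth argues against severe toxicity. An empty-vector IPTG series would help apportion each change, although the contrast does not depend on it.

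Further along, material can be left behind when floating pellicle or loosely attached cells are poured away. For this to mislead you, the strains would need to make similar total biofilm but shift it in opposite directions between floating and attached forms. Eight hours with shaking gives little opportunity for a substantial pellicle, and resistance to rinsing is part of the adhesion you want to measure. Dye extraction is the same for both strains, and incomplete extraction or detector saturation would compress differences without reversing them.

You can conclude that the proteins differ: under these conditions, raising BpfD promotes surface-attached biofilm, whereas raising BpfG reduces it. This fits a Lap-type system, in which BpfG cleaves the adhesin BpfA from the cell surface and BpfD restrains the proteinase. The staining alone does not establish that mechanism or predict deletion phenotypes. Testing catalytically inactive BpfG and comparing cell-bound with released BpfA would be the natural next steps.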